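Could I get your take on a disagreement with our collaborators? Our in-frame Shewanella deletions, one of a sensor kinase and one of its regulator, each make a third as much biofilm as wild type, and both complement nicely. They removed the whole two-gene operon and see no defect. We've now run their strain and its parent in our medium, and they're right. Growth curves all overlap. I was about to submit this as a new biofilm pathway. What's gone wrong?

Probably nothing has gone wrong, and both results are real. Losing one partner can differ from losing both, because the remaining protein may cause the defect. Complementation would restore the pair and rescue either way, so it doesn't show that biofilm formation needs the system.

My best bet is that each protein misbehaves alone. Many kinases are also phosphatases, so without yours the regulator may accumulate phosphate from acetyl phosphate or another kinase and inhibit biofilm. Without its regulator, the kinase may phosphorylate someone else's. That requires two separate effects, so a difference in strain background is a serious alternative. Their parent may not depend on this system, or their mutant may carry a suppressor. Their larger deletion could also remove a regulatory element or alter a neighbouring gene's expression, so compare the endpoints now.

The deciding experiment is to delete the whole operon in your parent and make your single deletions in theirs. Assay two or three independent isolates of each side by side, at several time points, since a delay can resemble a defect. If your double mutant is normal, the leftover partner is the likely culprit. If it is defective, sequence both parents and their mutant to look for background differences or a suppressor.

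For a quicker first answer, put your existing complementation constructs into their operon deletion one at a time, with an empty-vector control. If either gene alone reduces biofilm at roughly native expression, you have recreated the effect. Then repeat with the kinase's conserved histidine or the regulator's phosphoaccepting aspartate changed to alanine. Losing the inhibition would implicate phosphorylation.

I would hold the submission for those few weeks and involve your collaborators. If the double is normal in both backgrounds, the supportable claim is that unbalancing this system disrupts biofilm, while the pair is dispensable under these conditions. If it is defective in yours, your pathway claim can stand, with the strain difference reported.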